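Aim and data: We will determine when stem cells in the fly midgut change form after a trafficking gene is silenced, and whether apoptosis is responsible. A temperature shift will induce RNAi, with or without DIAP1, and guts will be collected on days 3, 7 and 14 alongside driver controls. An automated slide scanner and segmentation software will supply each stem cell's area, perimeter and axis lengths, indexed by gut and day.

The conventional analysis would call any departure from driver controls that survives DIAP1 apoptosis-independent. However, DIAP1 can increase stem cell area on its own, and outlines grow more convoluted with area across genotypes. An apparent onset could therefore reflect the inhibitor. Because the timing of its effect is not established, every collection will include a DIAP1-only cohort.

After verifying that DIAP1 reduces stem cell loss, we will examine areas for each day. Persistent enlargement will require RNAi plus DIAP1 to exceed DIAP1 alone. Comparable enlargement will be recorded as inconclusive.

Shape will be expressed as form factor, 4π × area/perimeter², with aspect ratio used to recognise elongation. For each day we will fit `form_factor ~ RNAi * DIAP1 * log(area) + (1|gut)`, which lets the dependence on size vary by genotype. Contrasts will be evaluated only at areas represented in all cohorts. The combined cohort will be contrasted with DIAP1 alone to assess persistence and with RNAi alone to assess rescue.

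We will present several shared areas, unadjusted comparisons and cell counts, since large control cells may be scarce. Conclusions will concern apoptosis only.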